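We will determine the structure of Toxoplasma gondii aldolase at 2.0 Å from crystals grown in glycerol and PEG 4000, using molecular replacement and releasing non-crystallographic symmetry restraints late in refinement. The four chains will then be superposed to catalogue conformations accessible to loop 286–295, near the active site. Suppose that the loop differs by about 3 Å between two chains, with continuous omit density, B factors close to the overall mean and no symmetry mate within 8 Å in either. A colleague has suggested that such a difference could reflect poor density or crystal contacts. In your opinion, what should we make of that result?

Let's take the density first. At 2.0 Å, a well-ordered backbone is located to roughly 0.2 to 0.3 Å, so our 3 Å difference is about ten times the uncertainty. A poorly resolved loop could be misbuilt by that much, but we would expect broken density and high B factors, and we have neither. The omit maps also guard against bias from the search model. Our early non-crystallographic symmetry restraints would have pulled the chains together, so they are unlikely to have manufactured a difference.

Next we ask whether the two copies have different surroundings. They share a sequence, crystal and data set, but packing need not cancel between them. Direct contacts require atoms within about 4 to 5 Å, and we have no symmetry mate within 8 Å. That search excludes chains in the same asymmetric unit, but our four most likely form the usual aldolase tetramer, whose contacts belong to the biological molecule. Distant packing could still tip the balance between two states of similar energy. That would affect which state each chain adopts, while leaving both accessible to the loop.

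Finally, glycerol might occupy one active site more fully than another and favour one loop position. We can look for that in the maps we already have. It would suggest a reason for the difference, and both conformations would still belong in our catalogue.

So we should accept the result as two real conformations of loop 286–295. Our colleague's alternatives were reasonable, and the observations answer them well. We can report the 3 Å displacement after superposing the barrel cores, show both omit maps, and conclude that the loop can adopt at least these two states. Their populations in solution and their roles in catalysis remain separate questions.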